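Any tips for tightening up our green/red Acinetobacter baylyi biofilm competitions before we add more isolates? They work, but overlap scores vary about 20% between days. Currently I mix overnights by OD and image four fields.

I'd standardise the inoculum and sample more fields first.

- Dilute overnights 1:100, regrow to mid-log, disperse clumps and mix at a fixed OD. Plate the mixture to check the actual ratio.
- Image eight to ten preset positions in each of three wells, avoiding edges.
- Keep timing, temperature, medium volume, washing and thresholding consistent, since overlap scores are sensitive to thresholds and strain ratio.
- Include a green/red mixture of one strain every day as a reference.

Some daily variation will remain, so compare isolates side by side over at least three days, treating day as a block. Since A. baylyi is naturally competent, check for double-coloured cells too, because marker transfer would inflate overlap.

A reporter construct may make particular isolates clump, so image each new isolate alone in each colour and use versions that match the untagged parent.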